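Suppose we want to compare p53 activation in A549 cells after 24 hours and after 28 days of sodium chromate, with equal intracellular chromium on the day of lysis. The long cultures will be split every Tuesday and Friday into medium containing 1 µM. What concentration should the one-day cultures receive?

Answering "1 µM" would load the one-day cells with about three times the chromium of their partners, and anything higher would be worse. The chronic level settles near a third of the 24-hour value, possibly through higher density and the sharing of chromium among daughter cells.

A pellet of N cells with mean volume V and internal concentration C contains an amount of chromium M = CNV. Each harvest therefore gives C = M / (NV), which describes what the cells hold at that moment, however many doses they have received.

Obtain the chronic value, L, from weekly harvests during a two-week pilot. Obtain the acute value, A, after 24 hours at a test dose d of 1 µM, and include untreated controls.

Now assume provisionally that acute uptake is proportional to dose. A dose x then gives Ax/d. Setting this equal to L yields x = dL/A, or approximately 0.35 µM.

To test that assumption, measure comparable cultures at 0.1, 0.2, 0.35, 0.5 and 1 µM. Give the one-day p53 cultures the dose at which this measured curve crosses L.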